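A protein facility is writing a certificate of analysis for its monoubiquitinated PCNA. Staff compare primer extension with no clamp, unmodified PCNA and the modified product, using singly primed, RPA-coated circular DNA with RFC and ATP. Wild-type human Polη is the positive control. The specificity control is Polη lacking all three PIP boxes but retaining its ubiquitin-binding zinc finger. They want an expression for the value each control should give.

Let F₀ be the fraction of primers extended past a fixed length without PCNA. In a simple model, a fraction L of primers receives a clamp, and these are extended with probability P. Then

F = (1 − L)F₀ + LP,

so the ratio to report is

R = F/F₀ = 1 + L(P/F₀ − 1).

Predicting R = 1 for the mutant assumes P = F₀, meaning that loading leaves the substrate equally accessible. However, the clamp apparently obstructs the primer end. Wild type overcomes this through PIP1 and PIP3, giving R > 1. The triple mutant cannot, so P < F₀ and R < 1. Ubiquitin does not reverse this, because stimulation through the zinc finger needs at least one PIP box.

The certificate should therefore require mutant ratios below one with both clamps, alongside normal basal activity and wild-type stimulation. Keep F₀ clearly measurable and unsaturated. Omitting RFC sets L to zero and should return R to one. The mechanism is inferred from limited qualitative evidence, so obtain numerical limits from verified replicate batches.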